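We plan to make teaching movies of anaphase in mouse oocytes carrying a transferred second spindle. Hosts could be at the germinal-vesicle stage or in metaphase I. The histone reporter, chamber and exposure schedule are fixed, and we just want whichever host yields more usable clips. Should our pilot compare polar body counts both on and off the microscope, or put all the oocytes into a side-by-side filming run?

Best answer: You are comparing differently prepared cells under a measurement that can stress them. Whenever one preparation is more easily harmed by observation, equal treatment can make it look inherently defective. Germinal-vesicle hosts given extra chromosomes may well suffer in this way, so a claim that transfer itself arrests them would need unfilmed groups.

That error, however, requires a conclusion about what cells do when nobody is watching. You want clips, under settings that won't change. An oocyte stalled by imaging costs you a clip just as surely as one stalled by transfer, and separating the causes couldn't alter your choice.

Take the second option. Film both host types from the same batches with your production settings, count usable anaphase movies per oocyte prepared, and adopt the host with the better yield.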